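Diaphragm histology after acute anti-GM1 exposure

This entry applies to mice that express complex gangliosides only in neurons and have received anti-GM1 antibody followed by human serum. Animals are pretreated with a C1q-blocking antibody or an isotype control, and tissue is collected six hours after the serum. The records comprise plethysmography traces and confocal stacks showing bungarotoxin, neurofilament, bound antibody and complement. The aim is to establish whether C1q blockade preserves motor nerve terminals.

Simply counting neurofilament-positive endplates can label damaged terminals as healthy and hide protection, because broken neurofilament may remain in place and stain.

1. Set criteria from pilot injured and uninjured sections. The supporting evidence is slim, so confirm that fragmentation occurs under your conditions.
2. Mark at least 100 endplates per mouse with only bungarotoxin displayed, so that nerve appearance cannot influence selection.
3. Grade coded images as normal (continuous, well-defined branches), fragmented (separate pieces or puncta) or absent (background only). This step matters most, since brightness cannot distinguish debris from an intact terminal.
4. Trace each break through the stack, because projections conceal gaps and sectioning creates them.
5. Use 100 × normal / (normal + fragmented + absent) per mouse as the primary outcome, and report every category. Merging fragmented with normal would restore the original error.
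6. Verify that uninjured tissue grades overwhelmingly normal and that a second blinded reader agrees, since grading involves judgement.
7. Confirm similar antibody deposition to exclude unequal exposure, then compare the grades with complement deposition and breathing.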